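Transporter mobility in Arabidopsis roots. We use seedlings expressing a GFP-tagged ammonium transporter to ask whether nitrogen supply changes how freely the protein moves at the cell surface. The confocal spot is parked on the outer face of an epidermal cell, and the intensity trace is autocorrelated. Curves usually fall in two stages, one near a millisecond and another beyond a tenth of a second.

1. Allow for transporter moving on internal membranes. The focus reaches into the cytoplasm, so assigning the millisecond stage to blinking can count internal protein as surface protein, even without free GFP.
2. Fit G = (1/N) × P × [(1 − f) × slow 2D diffusion + f × fast 3D diffusion] + offset, where N is apparent particle number and f is the fast share. Start the photophysics factor P at 5–10 µs to keep it separate.
3. Double the pinhole diameter, because this interpretation needs checking in plants. Diffusion times lengthen, whereas an unchanged time indicates photophysics.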